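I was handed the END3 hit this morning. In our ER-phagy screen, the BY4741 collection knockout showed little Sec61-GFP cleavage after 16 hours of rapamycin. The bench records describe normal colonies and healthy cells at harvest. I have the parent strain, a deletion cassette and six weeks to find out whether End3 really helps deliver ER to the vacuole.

Above all, I need to set up acute depletion with a short assay, because a fresh end3Δ will probably die extensively overnight in rapamycin. This null should be temperature sensitive, and the comfortable collection strain may be suppressed. Using the same parent won't protect me.

I have no suppressor mutation to point to, so I'll compare parent, collection and fresh strains at 25 °C and 37 °C, then count dead cells at 3 and 16 hours of treatment. Only good survival would justify the overnight blot.

I'll put auxin-inducible degrons on End3 and its partner Pan1, give 250 µM auxin for 90 minutes, confirm their loss, and add 200 ng/mL rapamycin. Since cleavage is slow, I'll score the percentage of Atg11 puncta overlapping Atg40 at zero and three hours. Vehicle controls and auxin-treated cells without degrons should rise about threefold, and a defect should flatten that rise.

That covers only an early step. I'll get degradation data from the milder myo5Δ at 16 hours and check bulk autophagy with Pho8Δ60.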